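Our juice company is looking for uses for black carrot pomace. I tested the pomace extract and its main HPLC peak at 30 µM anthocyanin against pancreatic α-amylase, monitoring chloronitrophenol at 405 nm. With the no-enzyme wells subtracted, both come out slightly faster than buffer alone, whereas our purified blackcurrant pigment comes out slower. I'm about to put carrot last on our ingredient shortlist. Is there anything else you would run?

Black carrot preparations can overstate chloronitrophenol release enough to hide inhibition, and no-enzyme wells won't fix that. Reports are mixed, so check yours by single-injection calorimetry first.

Equilibrate 1 mM substrate (S0) at 37 °C with each candidate at 0, 30 and 100 µM. Inject amylase to about 5 nM and follow baseline-corrected power P until the reaction finishes. Integrate for total heat Qtot, confirm similar totals, and compare early rates using v = S0 × P/Qtot. If carrot inhibits at 30 µM, base your shortlist on the calorimetric rates.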